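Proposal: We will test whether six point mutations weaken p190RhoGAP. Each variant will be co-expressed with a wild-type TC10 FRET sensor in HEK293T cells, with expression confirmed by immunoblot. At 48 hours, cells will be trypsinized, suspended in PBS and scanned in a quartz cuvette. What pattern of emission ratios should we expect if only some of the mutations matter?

Review: The cells are physically disturbed minutes before they are asked to report their resting state. Living material reacts to such treatment quickly, so the measurement can end up describing the preparation. Electrophysiologists meet this in an engineered line called BeHAPe, where mere pipetting or fresh medium makes the membrane blister before an electrode can seal onto it.

Your disturbance is the harvest, and its effect on this sensor is known. TC10 reads nearly fully active in attached HEK293T cells and falls to baseline after trypsinization. A GAP, which switches TC10 off, then has nothing left to lower. Expect similar low ratios throughout, with functional and crippled variants indistinguishable.

Please measure GAP activity in attached cells, keeping suspensions for work on activators (GEFs). Fix in place, starting with 3.7% formaldehyde for 15 minutes, wash, and read from below under PBS. Include active and inactive mutant sensors, and check against live monolayers that fixation preserves their separation. Rank the variants only if sensor alone lies near the active mutant and unmutated p190RhoGAP pulls it down.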